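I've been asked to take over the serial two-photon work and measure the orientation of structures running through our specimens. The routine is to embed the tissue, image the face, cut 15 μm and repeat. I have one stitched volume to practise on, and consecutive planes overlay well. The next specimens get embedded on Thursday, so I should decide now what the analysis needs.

Good overlap between neighbours doesn't rule out accumulated error. The stack could creep a few hundred microns one way, and I'd mistake that for tilted anatomy. Tissue registration can't tell them apart. On Thursday I'll add 90 μm fluorescent spheres, a few hundred per plane, since their true centres stay put across sections. I'll match centres between planes, solve for all offsets together by uncertainty-weighted least squares with one plane fixed, and subtract them before measuring angles. That drift estimate comes from one machine, so I'll plot ours against depth.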